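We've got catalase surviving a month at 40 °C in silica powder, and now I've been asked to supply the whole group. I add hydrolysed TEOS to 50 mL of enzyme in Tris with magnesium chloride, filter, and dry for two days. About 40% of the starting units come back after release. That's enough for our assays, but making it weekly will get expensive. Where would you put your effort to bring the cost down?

I'd find the missing 60% first, starting with the filtrate. Follow one batch, measuring protein and activity in the starting solution, filtrate plus washes, and material released before and after drying.

1. If protein is in the filtrate, improve capture. Acidic proteins like catalase can ensilicate poorly in Tris, and magnesium can give a convincing precipitate while leaving most protein behind. Try 50 mM glycine, pH 7.4, without Tris or magnesium, watching the pH as it barely buffers. It may not suit catalase, so compare it in 1 mL reactions with your current mix and Tris with 20 mM calcium chloride. Recheck heat stability if you switch.
2. If released protein is plentiful but inactive, suspect the release conditions. Assuming you use acidic fluoride, fluoride inhibits catalase and acid damages it. Confirm with free enzyme in release buffer, then shorten the exposure and desalt promptly into neutral buffer. If that control survives, check for a pH drop on adding TEOS.
3. If protein is unaccounted for, it is probably still in the silica. Use more release buffer per milligram of powder.
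4. If activity falls during drying, try one day in a thinner layer, then recheck heat stability.

Going from 40% to 60% recovery would cut enzyme use by a third.

The surest saving is labour, which may well dominate if you use ordinary bovine liver catalase. Your stability data already support monthly batches, so run four 50 mL pots together to keep the mixing unchanged, and store dry aliquots labelled in units per milligram. TEOS and buffer are rarely worth economising on. Anyone who doesn't need heat stability can use refrigerated stock and avoid the loss entirely.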